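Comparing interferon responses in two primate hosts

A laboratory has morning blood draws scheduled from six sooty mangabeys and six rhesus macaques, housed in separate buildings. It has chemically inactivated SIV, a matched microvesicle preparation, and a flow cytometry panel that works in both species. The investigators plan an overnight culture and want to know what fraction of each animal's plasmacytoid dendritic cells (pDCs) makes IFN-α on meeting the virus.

The important detail is that these two species sustain the response for different lengths of time. Both raise IFN-α mRNA several hundredfold within 2 hours. Mangabey expression then declines to baseline overnight, while macaque expression stays elevated. Because staining detects only retained protein, letting the response develop for 8 hours before blocking secretion can make responding mangabey cells look negative. The block belongs at about 2 hours.

1. Isolate and stimulate mononuclear cells immediately, matching handling times between the buildings. A wait of a few hours may sharply reduce mangabey responses.
2. Incubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated virus at 3 µg/mL. Set up medium and microvesicle negative controls, with 10 µM CL097 as the positive control.
4. Two hours after the stimulus, add brefeldin A to 10 µg/mL in all wells.
5. Harvest at 18 hours, stain for viability and surface markers, fix, permeabilize, and stain for IFN-α.
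6. Report the positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

Background should be under 2%, and CL097 should turn about half the pDCs positive in either species. With virus, expect roughly two thirds in macaques and two fifths in mangabeys, with wide variation among mangabeys and lower values for some strains.

The kinetics rest on limited data from bulk cells, and the effects of block timing and processing delay are poorly documented. Before calling any response deficient, compare blocks at 2, 4 and 8 hours on one draw. Also measure mRNA in unblocked cultures at 2, 4, 8 and 18 hours, dividing reference-normalized expression in stimulated cells by that in unstimulated cells. Blocks earlier than 2 hours have not been validated. Report the size and duration of the response separately, since an overnight stain blends them.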